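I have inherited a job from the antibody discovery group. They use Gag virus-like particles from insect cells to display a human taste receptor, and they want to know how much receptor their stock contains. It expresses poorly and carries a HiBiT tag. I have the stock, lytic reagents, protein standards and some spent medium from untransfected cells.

What would these particles read without the tag? Spent medium cannot tell me. Untagged MMLV/VSV-G particles can give lytic signal, and anything similar here could pass for my scarce receptor. Whether ours do is unknown, so I must check.

I'll request three independent, identically purified lots with untagged receptor, measure Gag in everything, and assay equal Gag amounts together within the linear range. I'll subtract the untagged mean and convert the excess into receptor only if it tops three standard deviations of those lots. Anything less remains undetected above particle background.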